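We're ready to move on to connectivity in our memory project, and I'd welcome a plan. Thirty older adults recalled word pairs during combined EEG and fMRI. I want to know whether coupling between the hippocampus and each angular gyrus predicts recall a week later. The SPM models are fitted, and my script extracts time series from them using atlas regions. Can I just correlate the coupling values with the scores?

Count the voxels your script actually receives before correlating anything. EEG cabling may lower local brightness, and SPM drops any voxel that fails to exceed 80% of global intensity throughout the run. Your "angular gyrus" could be a different fragment in each person.

1. Overlay all first-level masks and the group mask on the anatomy, and tabulate the fraction of each region retained. Compare gaps with the mean functional images and cable path.
2. Where omitted tissue is dim but has signal, multiply each person's normalised, smoothed volumes by G / M. Here M is their smoothed mean image and G is the average of everyone's M. Protect against denominators near zero.
3. Refit and verify coverage before extracting again. For remaining holes, reduce the intensity cutoff and provide an explicit brain mask.
4. Check temporal signal-to-noise, because rescaled voxels stay just as noisy and noise weakens correlations. Mark unusable regions as not assessable.
5. Regress coupling on regional 1 − M / G, as this correction has had little validation. An association suggests residual artefact, while its absence is only mildly reassuring.

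Then relate coupling to recall.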